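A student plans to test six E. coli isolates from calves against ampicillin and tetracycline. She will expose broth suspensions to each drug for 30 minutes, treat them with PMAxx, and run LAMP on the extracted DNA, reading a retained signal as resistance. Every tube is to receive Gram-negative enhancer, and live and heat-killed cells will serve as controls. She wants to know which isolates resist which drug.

**1. Which tubes should receive enhancer?**

Add 1× enhancer after tetracycline, where dye alone can make susceptible cells look resistant. Omit it after ampicillin, where it can make resistant cells look susceptible.

**2. Would her controls expose either error?**

They would not. Neither meets an antibiotic, and drug-free live cells tolerate the enhancer, so both can pass while her calls are wrong.

**3. What should she add?**

Every run needs known resistant and susceptible strains exposed to each drug. Since isolates may differ, she should report presumptive calls, and only when all controls pass.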